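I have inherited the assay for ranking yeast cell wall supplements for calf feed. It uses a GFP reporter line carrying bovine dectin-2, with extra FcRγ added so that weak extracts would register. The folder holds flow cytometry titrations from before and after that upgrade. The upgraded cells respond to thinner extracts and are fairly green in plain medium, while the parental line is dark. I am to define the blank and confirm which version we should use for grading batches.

What stands out is that a mannose-binding lectin lit up once it had more adaptor. My blank contains mannose-rich glycans on every cell, so it probably reports recognition of the culture itself. Calling it resting would overstate spontaneous signaling.

After checking receptor-only and adaptor-only cells, I will grow the upgraded line in 25 mM mannose, 25 mM galactose or plain medium. They need about 48 hours, because old GFP lingers, and then a 16-hour mock stimulation before cytometry. A fall confined to mannose supports recognition, provided mannose spares an unrelated response such as dectin-1 signaling. Leftover fluorescence could simply reflect incomplete competition. This explanation rests on one engineered line, so the bovine receptor needs its own test.

For grading, a lower EC50 and brighter cells may come with worse separation of doses. I will bin each version's fluorescence and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, with H = −Σp log₂p. Subsampling and extrapolating against 1/N to zero will correct for finite cell numbers N. I will favor whichever version transmits more bits.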